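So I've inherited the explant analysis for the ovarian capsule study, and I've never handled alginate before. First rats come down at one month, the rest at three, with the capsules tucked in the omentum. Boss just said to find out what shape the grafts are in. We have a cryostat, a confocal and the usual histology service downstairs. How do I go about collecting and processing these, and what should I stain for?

I'd split each graft three ways: fresh capsules for viability, a piece for paraffin, and a frozen reserve. Alginate is usually held together by calcium, so avoid PBS, EDTA and citrate during collection and fixation. Use HEPES-buffered saline with 2 to 5 mM calcium chloride, and rehearse on spare capsules first.

At necropsy, collect serum for estradiol and weigh the uterus as a readout of estrogen exposure. Photograph the pouch, noting any chalkiness, remove it whole, and tease 20 to 30 capsules from one end. Stain with about 2 µM calcein AM and 4 µM ethidium homodimer for 30 to 45 minutes, then take confocal stacks, looking for dead centers.

Fix the rest overnight in phosphate-free 4% formaldehyde with about 10 mM calcium chloride. Send most downstairs for 5 µm sections at several levels, without decalcification. Alginate shrinks and can drop out in processing, so gaps don't necessarily mean damage. Take the reserve through 15% and 30% sucrose with calcium into OCT, and cut at 10 to 20 µm onto charged slides if paraffin loses the capsules.

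Start with H&E, trichrome for fibrosis, CD68 for macrophages and CD31 for surrounding vessels. Add aromatase for granulosa cells and CYP17A1 for theca, with normal ovary as a positive control. Antigen retrieval can lift capsule contents, so test it first.

Include von Kossa for mineral, with identically processed unimplanted capsules as a control. Calcium-gelled capsules may calcify and secrete less estradiol by three months while still intact and viable. This doesn't happen everywhere and the link is unproven, so compare staining with each rat's estradiol. Score the percentages of intact, overgrown, mineralized and viable capsules per rat, identically at both time points.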